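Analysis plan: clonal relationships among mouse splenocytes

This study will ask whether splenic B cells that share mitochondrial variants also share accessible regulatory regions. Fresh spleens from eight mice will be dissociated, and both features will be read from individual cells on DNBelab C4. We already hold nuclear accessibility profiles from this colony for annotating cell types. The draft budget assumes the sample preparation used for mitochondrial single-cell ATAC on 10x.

We will depart from that preparation by fixing whole cells in precooled absolute methanol (1 mL, 10 minutes, on ice). Its usual fixative, formaldehyde, recovers mitochondrial DNA poorly on C4, possibly because crosslinks inhibit droplet PCR, and would leave many cells without usable genotypes. We expect methanol to make roughly half of the fragments mitochondrial while strengthening transcription start site enrichment. Since the supporting evidence is sparse, we will first measure both quantities in one spleen split between fixatives. Sequencing depth will be set only after that check.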